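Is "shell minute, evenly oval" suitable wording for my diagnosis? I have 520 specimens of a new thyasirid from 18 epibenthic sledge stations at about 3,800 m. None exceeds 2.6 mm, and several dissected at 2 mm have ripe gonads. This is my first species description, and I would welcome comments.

It claims more than you know. A sledge skims the surface, so all 18 stations could have missed the same larger animals, and ripeness does not mean growth has ended. Bigger shells may also be more angular. Ask museums for regional trawl hauls that came up full of mud, and match any candidates by prodissoconch or DNA. Failing that, write: "Shell to 2.6 mm in available material, ripe at 2 mm. Sledges may have missed larger individuals, so final size and outline are unconfirmed." Such misses are sparsely documented, and your species may really be minute.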